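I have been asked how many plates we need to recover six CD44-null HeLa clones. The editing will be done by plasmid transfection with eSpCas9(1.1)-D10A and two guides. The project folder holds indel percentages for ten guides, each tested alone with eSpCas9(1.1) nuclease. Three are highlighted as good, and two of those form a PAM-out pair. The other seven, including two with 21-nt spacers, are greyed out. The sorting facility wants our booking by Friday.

The plate count depends on the knockout rate of our best pair, and nothing in this folder identifies that pair. A guide that cuts poorly with the nuclease, even an extended one, can work well with the matching nickase beside a strong partner. Budgeting around the highlighted pair could leave us screening far more clones than necessary.

So all ten guides go back in. I will list every opposite-strand, PAM-out pair within about 100 bp and transfect each with eSpCas9(1.1)-D10A in three independent replicates, including non-targeting and single-guide controls at equal total DNA. Transfection gets measured around day 3 and CD44 loss around day 10. Each score is (knockout fraction − background) / transfected fraction. Some grey guides may still fail, but I will drop one only if all its pairs clearly lose.

After repeating the leaders and sequencing across both nicks, I can treat the winner's score as a rough null rate among sorted transfected cells. We will need about 6 / (null rate × clone survival) wells, plus a margin. Friday's booking has to be provisional.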